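An industrial microbiologist would naturally evolve yeast in the cheap medium that the factory will use. But yeast adapted to pulping liquor with only mineral supplements can end up tolerant while leaving the sugar xylose uneaten, probably because underfed cultures stop growing before they reach it.

Muscle research offers a companion case. A mouse muscle stretched in buffer containing glucose and amino acids shows no clear rise in protein synthesis, although it responds in complete culture medium. Nobody knows which ingredient matters. Both cases suggest that ample fuel can conceal an inadequate diet.

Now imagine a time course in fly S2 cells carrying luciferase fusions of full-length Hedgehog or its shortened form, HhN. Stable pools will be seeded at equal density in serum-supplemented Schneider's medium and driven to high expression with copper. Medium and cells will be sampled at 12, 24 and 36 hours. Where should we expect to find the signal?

These cells also face a demanding task on an untested ration. The ingredient at risk is identifiable this time: full-length Hedgehog reacts with cholesterol to cut itself to mature size, and insects obtain sterols only from food. Expect much of its signal inside the cells, partly as unprocessed precursor that an observer could mistake for mature protein tethered to membranes.

A medium called complete can still be short of cholesterol for this reaction. Topping it up increases full-length cleavage and release without increasing HhN release. Give both pools a water-dispersible preparation at its recommended 1× strength, starting five days before copper and continuing until the last sample, and blot each full-length lysate to see how much precursor remains.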